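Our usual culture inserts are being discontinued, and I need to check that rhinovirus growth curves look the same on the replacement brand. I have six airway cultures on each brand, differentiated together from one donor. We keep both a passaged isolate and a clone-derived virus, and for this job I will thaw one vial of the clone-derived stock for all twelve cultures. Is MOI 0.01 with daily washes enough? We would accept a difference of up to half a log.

Yes, that will answer your question. Extra doses, down to 0.001, matter when the groups receive different stocks, such as your isolate and your clone-derived virus. Unequal loads of defective interfering particles can then pass for a fitness difference. All your cultures receive virus from one vial, so there is no difference between stocks to confound the brands.

1. Count cells on one insert of each brand, leaving five per group.
2. Apply 0.01 × that count from a common dilution. For example, 200,000 cells need 2,000 infectious units.
3. Keep adsorption time, temperature and rinsing identical, alternating brands as you work.
4. Take a baseline wash and daily washes through the plateau, then titer them together. Adjust yields for cell number if the brands differ.
5. Model log titers by brand and time, allowing for repeated sampling of each insert.

Accept the replacement for this assay if the confidence intervals for the differences lie within your half-log margin. If they are too wide to decide, add another culture batch.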